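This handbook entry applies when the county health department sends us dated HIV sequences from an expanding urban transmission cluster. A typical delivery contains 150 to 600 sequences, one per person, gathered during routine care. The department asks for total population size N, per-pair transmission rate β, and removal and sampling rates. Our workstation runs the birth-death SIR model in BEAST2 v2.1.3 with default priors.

1. Take removal and sampling rates from BEAST2, because it handles these best.
2. Hold back its N and β, because even converged runs can overstate N about fivefold and understate β about tenfold.
3. Cross-check both by approximate Bayesian computation, which tends to recover them better. Simulate ten trees per proposal, average their normalized tree-shape kernel similarity to the dated tree, and preferentially accept higher-scoring proposals.
4. Before reporting, run both methods on matching simulated alignments with known answers, because the evidence is thin and differs among labs.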